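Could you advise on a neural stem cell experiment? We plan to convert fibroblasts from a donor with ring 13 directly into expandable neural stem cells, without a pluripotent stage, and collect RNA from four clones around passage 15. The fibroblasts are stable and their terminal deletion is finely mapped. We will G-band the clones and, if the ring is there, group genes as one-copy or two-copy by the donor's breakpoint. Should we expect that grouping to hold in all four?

A grouping made that way could list a gene as two-copy when a clone has one or three, and you would mistake a dosage effect for regulation. In iPSCs, ring chromosomes can pick up losses and gains despite stable donor fibroblasts and a ring in nearly every metaphase, and sibling clones can differ. Your cells are directly converted, so treat this as a risk whose presence and size you need to measure.

1. Divide each clone's passage 15 harvest between RNA and DNA. This matters most, because DNA from an earlier stage cannot report what happened afterwards.
2. Put every clone's DNA on a copy-number array. A 4 × 180K CGH + SNP design is suitable.
3. Band at least 25–50 metaphases per clone at that passage. Banding tells you whether dividing cells carry the ring, while the array averages the culture without showing which cells are altered.
4. Compare the whole of chromosome 13 with the donor profile, looking for a longer deletion, separate losses and gains. Scan the other chromosomes as well.
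5. For each segment, calculate mean copy number as C = 2 × 2^L, where L is the calibrated log2 ratio against a two-copy reference. Ratios of −1, 0 and +0.58 correspond to about one, two and three copies.
6. If the known deletion seems to have vanished, inspect the SNP calls. Two copies with chromosome-wide homozygosity indicate isodisomy, in which a duplicate of the normal homologue replaces the ring. If values are intermediate or patchy, add interphase FISH to help separate segmental change from loss of the whole ring in some cells.

Keep your planned grouping for clones that match the donor. For any that differ, first try regrouping the genes from that clone's own array. If that leaves it unsuitable, use another clone or an earlier vial, but only after verifying it the same way.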